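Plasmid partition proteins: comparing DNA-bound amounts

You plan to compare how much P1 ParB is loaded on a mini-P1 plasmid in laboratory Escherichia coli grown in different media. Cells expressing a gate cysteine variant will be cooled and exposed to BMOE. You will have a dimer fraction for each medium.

Dimers arise from closed gates, which need not reflect loading. In chilled Bacillus subtilis, well-localized ParB barely cross-links, while hydrolysis mutants cross-link strongly even without strong parS sites. For plasmid ParBs this isn't established, so first compare cells with and without parS. Include a separate C-terminal cysteine control, and fix the chemistry if it fails. If the gate signals separate clearly, confirm that they follow ChIP across your media before calling them loading. If the control works and both are faint or similarly strong, compare the media by ChIP and imaging.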